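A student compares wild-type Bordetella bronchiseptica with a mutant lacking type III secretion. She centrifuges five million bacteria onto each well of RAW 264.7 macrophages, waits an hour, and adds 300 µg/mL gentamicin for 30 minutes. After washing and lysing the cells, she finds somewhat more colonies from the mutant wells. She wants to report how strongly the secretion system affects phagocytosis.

1. What would a quick ratio get wrong? It would treat external survivors as phagocytosed. With perhaps 500 bacteria truly inside, even 99.9% killing leaves 5,000 outside before washing.

2. How should she choose her dose? She should treat each full inoculum without macrophages for 30 minutes across 0.25–2 mg/mL, wash, plate everything, and accept the lowest repeatedly colony-free dose. About 1 mg/mL is a tentative expectation.

3. Why should she abandon centrifugation? It speeds wild-type damage to macrophages, letting gentamicin enter and making that strain seem to resist phagocytosis.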